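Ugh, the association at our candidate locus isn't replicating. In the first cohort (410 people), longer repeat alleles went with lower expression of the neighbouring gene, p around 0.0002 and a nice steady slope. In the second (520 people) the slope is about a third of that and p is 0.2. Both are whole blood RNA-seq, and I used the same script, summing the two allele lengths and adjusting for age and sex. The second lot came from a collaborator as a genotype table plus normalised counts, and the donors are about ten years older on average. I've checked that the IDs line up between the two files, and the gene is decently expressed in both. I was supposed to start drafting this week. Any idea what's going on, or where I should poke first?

My best bet is that the first cohort overestimated a smaller effect, though I'd rule out a genotype mismatch before accepting that. From your rough numbers, the slopes differ at only about p = 0.08, assuming comparable scales, so the cohorts may not really disagree. I'd poke in this order, quickest checks first.

1. Compare the allele histograms. The collaborator may have reported base pairs, differences from the reference, or missing calls as zero. For a triplet, base pairs would give exactly a third of the slope, although units alone wouldn't change p. Missing long alleles or excess homozygotes suggest dropout, so ask how they genotyped. Short-read calls can miss or mis-size longer alleles because few reads span them, particularly inside an Alu, and that could flatten a slope. If either cohort was typed that way, or looks off, retype 30 to 50 donors enriched for longer alleles, including some apparent homozygotes. Use capillary sizing, or long-read amplicons checked against it, and retype the whole cohort if agreement is poor.

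2. Ask what "normalised" means. Your script may be treating logged and unlogged values alike. Ideally, get raw counts and process both cohorts identically. Check XIST and Y genes against recorded sex, plus a few strong blood eQTLs if you have SNPs, since matching IDs don't exclude swaps.

3. Add the missing covariates to both. Cell composition is a major source of variation in whole blood and shifts with age. Use measured or estimated cell proportions, batch and RNA quality, or expression PCs, plus ancestry PCs if available. If the first signal collapses, it was probably confounded.

4. Check what carries the original slope. Drop the few most extreme donors and, if you can, condition on the best local SNP. A repeat that merely tags a causal variant can behave differently across ancestries. I'd leave an age interaction until last, as you have little power for it.

If all that is clean, winner's curse is the likely explanation, especially if you picked this locus from several. Report both slopes with confidence intervals and a meta-analysis, saying plainly that the second was directionally consistent but not significant. A third cohort or allele-specific expression would be the best tiebreaker. You can still draft the methods this week.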